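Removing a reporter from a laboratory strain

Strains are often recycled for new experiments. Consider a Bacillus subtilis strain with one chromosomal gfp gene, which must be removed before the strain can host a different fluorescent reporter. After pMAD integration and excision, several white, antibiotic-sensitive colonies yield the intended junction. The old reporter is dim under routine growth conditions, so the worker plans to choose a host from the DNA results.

The host should be chosen only after gfp has been shown to be missing from the whole genome. Clones made this way can gain a copy of the target at a second site, even from a single-copy parent. Such a copy leaves the junction and vector markers looking correct. If expressed, it could add fluorescence that would be credited to the new reporter.

Purify several independent candidates. Verify the native site with primers beyond the homology arms, and establish plasmid loss by backbone PCR. Then perform the decisive reaction, using two primers that both bind within the removed part of gfp. Include the original reporter strain and a reaction without template, and amplify an unrelated gene from every candidate preparation.

An acceptable host yields the unrelated product but no gfp product, while the original strain is positive and the blank is clean. A gfp band may reflect relocation, mixed cells or contamination. Reject the clone if it persists after restreaking and fresh extraction.

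Evidence for relocation is slight and gives no frequency. The test also excludes only the segment amplified.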